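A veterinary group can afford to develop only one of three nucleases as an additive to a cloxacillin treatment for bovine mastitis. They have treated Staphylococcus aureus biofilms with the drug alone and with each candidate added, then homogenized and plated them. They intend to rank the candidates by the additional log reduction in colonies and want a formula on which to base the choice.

Start from what founds a colony, which is one particle holding any number of living cells. With N viable cells averaging k per particle, CFU = N/k, so in base ten:

log CFU = log N − log k.

Subtracting the mean log count for drug alone (A) from that for a combination (C) gives:

C − A = log(N_C/N_A) + log(k_A/k_C).

The first term reflects killing, and the second reflects the splitting of clusters that homogenization leaves intact. Making clusters four times smaller adds 0.6, which cancels a 75% extra kill. The proposed ranking could therefore put the best nuclease last.

To estimate the second term, add vehicle (V) and enzyme-only (E) arms. If the enzyme alone leaves N unchanged, which requires counting shed cells too, E − V = log(k_V/k_E). If it also splits clusters equally with and without cloxacillin:

(C − A) − (E − V) = log(N_C/N_A).

Calculate this with a confidence interval for each candidate. Neither assumption is guaranteed, so inspect the plated homogenates. Where clumping differs, remove the drug, disperse all arms to matching particle sizes by a procedure shown to spare viability, and rank the recounts.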